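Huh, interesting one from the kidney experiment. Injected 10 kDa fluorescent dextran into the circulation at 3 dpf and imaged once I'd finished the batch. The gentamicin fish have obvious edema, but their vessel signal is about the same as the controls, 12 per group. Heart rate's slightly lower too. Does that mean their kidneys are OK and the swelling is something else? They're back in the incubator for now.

No, you can't call the kidneys OK yet, and gentamicin injury is still the likeliest cause of the swelling. A single image soon after injection mostly tells you how much dextran went in. Clearance is the fall in signal within each fish over many hours.

These are the explanations I'd consider, in order:

- You imaged too early. Controls may not have cleared much yet, and differences in dose and time since injection would blur any gap. A later image should reveal it.
- The edema is hiding retention. Dextran this small leaks into tissue fluid, so vessels can dim without any excretion. Check whether the swollen areas are fluorescent.
- Circulation is contributing. Poor flow can cause edema and reduce filtration, although a slightly lower heart rate could also come from the swelling or tricaine. Check tail blood flow and analyze fish with sluggish flow separately.

Keep these fish and reimage at about 24 hours after injection, and at 48 if their condition and your approval allow. Use identical settings and measure the same background-subtracted region over the cardinal vein or pupil. If you can match fish to their first images, express each as a fraction of its starting signal. If they're pooled, move them into individual wells and take a new baseline now. Controls fading while treated fish with good flow stay bright would support impaired renal clearance.

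Next time, inject alternately between groups, exclude missed injections, and image each fish at a fixed interval, such as 1 hour, then again at 24 hours. Count heart rates at the same temperature and time in anesthetic.

If both groups clear equally, look at dextran uptake in the proximal tubules or at tubule histology before blaming something else, since that's where gentamicin does its main damage.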